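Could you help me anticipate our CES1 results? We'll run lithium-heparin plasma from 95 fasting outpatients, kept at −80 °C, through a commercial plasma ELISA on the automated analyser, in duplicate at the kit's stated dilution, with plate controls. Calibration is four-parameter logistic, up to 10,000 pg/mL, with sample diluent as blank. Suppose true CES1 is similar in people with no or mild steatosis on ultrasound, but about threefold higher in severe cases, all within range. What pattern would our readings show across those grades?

If the readings were wrong despite good plate controls, the likeliest unseen step would be antibody binding in patient plasma, which differs from the calibrator diluent. Plasma components could suppress or enhance the signal, and duplicates would agree on the biased value.

A shared proportional bias, however, would preserve the ratio between grades. To erase a threefold rise, recovery in severe cases would have to fall to about a third of that in everyone else. Higher triglycerides in severe steatosis offer a possible route, but fasting, dilution and washing make such large selective suppression unlikely in a kit designed for plasma. Heterophilic antibodies might produce occasional outliers, but would hardly shift a whole grade. Compression at the top of the curve is also unlikely to matter, since all values are within range and the four-parameter fit accounts for curvature.

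The readings should therefore be similar and overlapping in the groups with no or mild steatosis, and roughly threefold higher in severe cases, with ordinary scatter between individuals. Absolute concentrations may carry a modest offset, but the pattern should survive. The assumptions given do not determine where moderate cases would fall.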